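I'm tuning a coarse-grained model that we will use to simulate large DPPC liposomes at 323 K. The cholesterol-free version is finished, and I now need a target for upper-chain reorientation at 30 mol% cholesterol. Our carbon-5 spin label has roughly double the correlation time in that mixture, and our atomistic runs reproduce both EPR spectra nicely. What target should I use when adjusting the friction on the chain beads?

Take the target from your unlabelled atomistic lipids. Expect higher order at nearly unchanged time. Copying the label's doubling would overdamp the chains, while a fixed-diffusion cone model would make them too fast.

At sn-2 carbon 5, normalise the cross product of both C–H bonds to obtain u. Fit its second-rank correlation ⟨P2(u(0)·u(t))⟩, through the plateau, to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Tune potentials to S and friction to wτ1 + (1 − w)τ2. Reports vary, so calculate both compositions and check against NMR relaxation.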